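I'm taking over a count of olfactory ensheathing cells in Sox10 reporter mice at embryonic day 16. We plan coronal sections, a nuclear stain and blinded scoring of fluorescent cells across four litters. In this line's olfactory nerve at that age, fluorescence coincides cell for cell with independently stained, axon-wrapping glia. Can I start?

I'll be treating a reporter as a census, which goes wrong when the glowing cells and the wanted cells are different sets. That can happen in the larval Xenopus olfactory nerve. There, even enhanced sox10-GFP may show just a few round, superficial cells of uncertain identity, whereas vimentin shows about 300 fusiform cells around the bundles. The mismatch is unexplained and isn't reported consistently, so in tadpoles I'd check both labels together.

Whatever its cause, such an undercount needs wrapping cells that lack fluorescence. In my line, tissue and stage, the two sets coincide. I'll cut the sections and count the fluorescent cells as planned.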